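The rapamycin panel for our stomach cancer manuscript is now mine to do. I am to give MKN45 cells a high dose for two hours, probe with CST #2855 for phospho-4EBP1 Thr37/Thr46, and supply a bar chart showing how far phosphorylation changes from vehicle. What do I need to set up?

One bar won't describe this. In these cells, that treatment raises the singly phosphorylated form about threefold while depleting the doubly phosphorylated form, and this antibody binds both. Densitometry would give me only their pooled signal. I need six passages in light or heavy lysine/arginine medium, then vehicle for light and rapamycin for heavy. I'll mix equal protein, digest with trypsin, capture with #2855 and run MALDI, where the forms sit 80 Da apart. I'll plot each form's heavy/light ratio, with 4EBP1 pSer65/pThr70 and phospho-RPS6 blots alongside to show drug action.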